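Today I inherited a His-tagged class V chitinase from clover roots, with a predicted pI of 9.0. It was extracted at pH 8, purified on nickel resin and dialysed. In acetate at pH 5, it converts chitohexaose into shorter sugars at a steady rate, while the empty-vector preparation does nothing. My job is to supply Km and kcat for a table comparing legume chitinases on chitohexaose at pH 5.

Does this protein need preparing differently? A basic chitinase extracted at pH 8 and assayed at pH 5 can appear unable to cleave Nod factors even though it cuts chitin oligomers. If I were facing that negative, I would extract at pH 7.5, add glycerol and neutralise at once, then dilute the fresh enzyme into a pH 7 assay.

But the table concerns chitohexaose, and I can already see that substrate being cleaved at the required pH. I am not using it as a stand-in for anything else. The existing procedure fits the question, and changing the assay buffer would spoil the comparison.

I'll measure the enzyme concentration, choose substrate concentrations on both sides of the likely Km, and stop reactions in the linear range, below 25% conversion. Provided the rates show ordinary saturation, I'll fit v = Vmax[S]/(Km + [S]) and divide Vmax by the molar enzyme concentration for kcat. Three independent purifications will show the batch variation. The entry will state the substrate, temperature and acetate buffer at pH 5.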